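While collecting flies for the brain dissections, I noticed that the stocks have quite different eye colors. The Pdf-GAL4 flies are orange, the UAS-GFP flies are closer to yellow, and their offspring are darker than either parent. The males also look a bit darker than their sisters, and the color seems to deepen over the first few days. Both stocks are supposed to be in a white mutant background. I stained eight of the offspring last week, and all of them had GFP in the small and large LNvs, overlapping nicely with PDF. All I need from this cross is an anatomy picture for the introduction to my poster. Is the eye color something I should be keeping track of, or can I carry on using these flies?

You can carry on using these flies, as those colors are just what you would expect. Both stocks are white mutants, but each transgene carries a mini-white marker that restores some pigment.

- The parents differ because mini-white expression depends on the construct and where it landed in the genome, giving anything from pale yellow to red.
- The offspring inherit both insertions, whose contributions add up and can give a darker eye than either parent has.
- Males often look darker because mini-white retains some of the dosage compensation of the X-linked white gene, even when inserted on an autosome.
- The color deepens because pigment continues to accumulate for the first few days after eclosion.

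Eye shade is not a reliable guide to GFP brightness, so there is no need to record it or select darker flies. Your staining is the check that matters, and eight out of eight brains with GFP overlapping PDF in the small and large LNvs shows that the cross works.

If last week's slides are still bright, you may already have your poster picture. Take a confocal stack deep enough to include both the cell bodies and the dorsal projections of the small LNvs, and show a maximum projection with GFP in green, PDF in magenta and a scale bar.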